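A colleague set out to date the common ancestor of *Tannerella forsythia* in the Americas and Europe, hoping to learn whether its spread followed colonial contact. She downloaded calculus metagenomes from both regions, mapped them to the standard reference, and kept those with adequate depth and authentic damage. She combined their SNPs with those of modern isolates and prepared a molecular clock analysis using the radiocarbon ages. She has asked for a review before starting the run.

The run should wait, because nothing yet shows that the alignment contains one species. *Candidatus* Tannerella abscondita is common in ancient calculus, maps to *T. forsythia*, and passes both her filters. If it is present, the deepest node will be a species split, and its differences will distort the rate and dates. Since it lacks prtH and forsylisin, it could even pass for an early, milder lineage displaced after contact.

The essential revision is to identify genomes independently of the reference. She should assemble and bin samples individually, accepting bins with completeness of 50% or more and contamination below 10%, and favoring those meeting 90% and 5%. These should be pooled with isolates and ancient and modern bins spanning the genus, then grouped at 95% average nucleotide identity. Each group should form a clade in trees from both universal and species-derived markers. Low-quality singletons deserve little trust, and groups at 93–95% that the trees cannot separate may be merged.

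She can then map against representatives of all groups simultaneously, set mixtures aside, and rebuild one alignment per species. Samples that failed to assemble can be assigned only tentatively. The clock belongs on the *T. forsythia* alignment alone, after a test for temporal signal.

Before trusting that tree, she should display completeness and contamination at its tips to see whether quality explains any clade, and reexamine samples with unusually many SNPs or matching gaps in gene content.

Any claim that genes arrived with colonists needs a uniformly annotated pangenome, with frequencies followed within species. A gene found in relatives from other hosts more probably reflects loss elsewhere than recent gain. Absences require confirmation in the reads and cannot identify a species on their own. Repetitive genes such as forsylisin assemble unreliably, and AT-rich genes can escape both assembly and mapping in ancient material.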